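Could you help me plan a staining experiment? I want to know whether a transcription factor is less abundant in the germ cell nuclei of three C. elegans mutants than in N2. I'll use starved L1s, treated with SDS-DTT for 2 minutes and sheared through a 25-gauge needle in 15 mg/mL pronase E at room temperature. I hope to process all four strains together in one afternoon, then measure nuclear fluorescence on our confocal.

Process them together, but be ready to stop the tubes separately. Informal experience suggests that strains need different pronase times, roughly 7 to 30 minutes. At the N2 time, a mutant could look dim simply because antibody never got in.

Start with a pilot. On two days, digest duplicate pellets of each strain, using larvae of the same age and identical reagents and shearing. Keep compacted pellets alike and no larger than 40 µL. Add one bigger N2 pellet, because there is an impression that large pellets go faster, and control size tightly if yours does. Have a colleague code the tubes.

Put 1–2 µL from each tube under a dissecting microscope every few minutes, beginning before minute 7 and continuing to about minute 30 if necessary. You are waiting for worm fragments and single cells, which resemble dust at 100x, to start increasing. At that point, record the time and stop that tube with 900 µL of egg buffer or L15-FBS for every 100 µL of pronase. This gives stainable larvae, although it hasn't been shown to beat a fixed time.

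Confirm that a control antibody reaches internal cells in each strain and that the germ cells remain. Inspect heads and tails too, as they occasionally shed cells. Complete failure after half an hour is known in just one strain. Should one of yours fail repeatedly, try an independently constructed version, though that remedy is unproven.

For measurement, subtract background and divide each germ cell's signal by that of its nearest somatic neighbor. The ratio can separate genotypes, but it may or may not cancel digestion effects, so check that it holds steady across shorter and longer digestions of N2.

Let the pilot set your schedule. Keep watching each tube if strains differ or duplicates scatter, and adopt a single time with spot checks if everything agrees.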